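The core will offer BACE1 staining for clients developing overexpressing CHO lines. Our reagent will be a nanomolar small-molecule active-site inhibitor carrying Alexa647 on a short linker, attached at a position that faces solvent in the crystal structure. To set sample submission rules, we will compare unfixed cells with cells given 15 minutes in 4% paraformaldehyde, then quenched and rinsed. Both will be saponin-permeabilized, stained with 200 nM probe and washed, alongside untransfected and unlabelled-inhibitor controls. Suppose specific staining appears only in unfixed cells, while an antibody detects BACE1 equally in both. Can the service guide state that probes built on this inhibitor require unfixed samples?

Let's first see what the comparison establishes. Equal antibody staining tells us that fixation hasn't removed BACE1, while the untransfected and competition controls support real active-site binding in unfixed cells. Both samples are permeabilized, and a probe of a couple of kilodaltons should reach compartments that a 150 kDa antibody can. Quenching and rinsing make damage to the probe by leftover fixative unlikely, and 200 nM is evidently enough for the unfixed enzyme. So fixation impairs binding or retention of this conjugate.

To extend that to every probe built on the inhibitor, we need the failure to lie with the inhibitor's own binding. Four percent paraformaldehyde is about 1.3 M formaldehyde, enough in 15 minutes to modify exposed residues and begin crosslinking those a few ångströms apart. That could distort the pocket or immobilize the flap over it, in which case the whole family might fail.

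Now we draw the probe to scale. Alexa647 is roughly a kilodalton, highly charged and 1 to 2 nm long, at least as large as a typical inhibitor. A short linker holds it within perhaps a nanometre of the cleft's mouth. The attachment point faces solvent in the crystal, but that says little about clearance once nearby loops and neighbouring proteins are crosslinked. A few ångströms of lost room could exclude the dye while leaving the pocket able to bind the inhibitor. A longer linker or smaller label might then stain perfectly well.

Our controls can't separate these explanations. The antibody reports only its epitope, and unlabelled inhibitor can't reveal its own binding in fixed cells when there is no specific signal to compete away.

The broad wording therefore carries a real risk of blaming the inhibitor for a limitation of one linker and dye. We should write that this particular Alexa647 conjugate requires unfixed samples under our protocol, and set the submission rule for that reagent alone.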